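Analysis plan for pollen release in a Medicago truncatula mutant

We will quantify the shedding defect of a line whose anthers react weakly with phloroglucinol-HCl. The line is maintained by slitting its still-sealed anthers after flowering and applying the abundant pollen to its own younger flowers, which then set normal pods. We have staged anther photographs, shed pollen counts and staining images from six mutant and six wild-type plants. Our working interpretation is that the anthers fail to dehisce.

Basis for interpretation. Weak staining can be mistaken for evidence of indehiscence when opening and contents are unknown, because pale anthers may open normally while their pollen aborts. The way this line is propagated settles both points. Its anthers remain sealed and hold plentiful, functional pollen. We will therefore analyse it as a dehiscence mutant.

Primary outcome. A scorer unaware of genotype will classify each photographed anther as open or closed. For every plant and flower stage, we will divide the number open by the number scored.

Secondary outcome. Shed grains per flower will be averaged within each plant.

Comparison. The plant will be the unit of replication. We will plot all values and report genotype differences with 95% confidence intervals at the stage when wild-type opening is complete. Later stages will show whether any mutant anthers eventually open.

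Reporting. Low release will be attributed to failed dehiscence, with seed set after manual opening given as support. The staining will be described as suggesting a change in lignin amount or composition. No additional experiment is needed for these conclusions.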